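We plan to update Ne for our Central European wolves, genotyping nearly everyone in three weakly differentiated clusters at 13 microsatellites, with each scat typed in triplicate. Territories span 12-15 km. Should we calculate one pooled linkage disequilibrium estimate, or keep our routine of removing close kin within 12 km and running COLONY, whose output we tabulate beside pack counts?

Poor scat DNA is the familiar objection, but triplicate typing deals with most of that. The thing I paused over was removal by distance, since a filter that overshoots the family can distort the quantity being estimated. With near-complete wolf sampling, moving from 10 to 25 km can depress sibship Ne by about 40%, although one would predict an increase. The reason isn't known.

That problem concerns thinning beyond territory scale, however. Your 12 km fits within one territory and lies in the 10-15 km range that works reasonably for these wolves. Your table already supplies the demographic comparison, as Ne should be near the pack count.

Pooling structured populations can make a linkage disequilibrium estimate several times too low, whereas sibship estimates suffer much less. Take the second option, and run COLONY at 12 km as usual.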